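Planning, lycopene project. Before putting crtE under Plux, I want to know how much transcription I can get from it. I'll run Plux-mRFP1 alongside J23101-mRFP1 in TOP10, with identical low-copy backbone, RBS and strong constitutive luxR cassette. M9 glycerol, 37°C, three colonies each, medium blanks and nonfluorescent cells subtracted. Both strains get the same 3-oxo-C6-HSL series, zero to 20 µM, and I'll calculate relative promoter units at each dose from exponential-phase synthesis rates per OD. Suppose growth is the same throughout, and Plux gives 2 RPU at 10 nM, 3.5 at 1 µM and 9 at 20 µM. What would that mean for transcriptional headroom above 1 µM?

Taken at face value, those numbers would give me about 2.6 times more transcription above 1 µM, but the shape bothers me. A simple binding curve through the first two points is half maximal near 8 nM and essentially flat by 1 µM. If a hundredfold increase in inducer couldn't double output, a further twentyfold shouldn't more than double it without something else happening.

Could that be solvent, or a general strain on expression? Both strains get the same additions, grow equally and make the same protein, so effects on translation or mRFP1 maturation should largely cancel. Lactone hydrolysis would remove a similar fraction at each dose, shifting the curve sideways without adding a second rise. The two promoters may give slightly different transcript leaders, but that should scale every point by a constant.

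What I can't dismiss is the denominator. My reference strain also contains abundant LuxR, and I'm assuming J23101 ignores it at every dose. Plux could be fully occupied while the pool of active LuxR is still growing, leaving high doses to fill weaker DNA sites. J23101 begins TTTACAGCT, which resembles the TACAGGT end of the lux box right at its −35 element, where a bound protein would obstruct polymerase. That resemblance doesn't prove binding, but repression there wouldn't cancel or necessarily affect growth. If the reference fell to about 39% of its 1 µM rate, a perfectly flat Plux would read 9 RPU.

So I would read this result as no demonstrated headroom, and plan crtE around a ceiling of roughly 3.5 RPU. I'm fairly confident about the plateau, much less so about the mechanism behind the jump. My one precaution needs no extra cultures: I'll plot each strain's synthesis rate per OD separately, scaling both to J23101 without inducer. Only if Plux itself climbs while the reference holds steady will I count on the extra transcription.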